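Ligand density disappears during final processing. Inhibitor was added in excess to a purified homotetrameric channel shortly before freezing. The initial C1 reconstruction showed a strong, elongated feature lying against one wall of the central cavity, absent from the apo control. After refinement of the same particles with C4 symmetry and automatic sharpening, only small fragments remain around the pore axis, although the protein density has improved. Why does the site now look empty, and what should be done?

The C4 symmetry has most likely averaged the ligand away. One molecule against one wall can occupy any of four equivalent positions, so imposing C4 spreads it to about quarter occupancy, leaving fragments where the copies overlap near the axis. The symmetric protein improves, while sharpening suited to it breaks up the weak ligand density further.

First compare unsharpened C1 and C4 maps filtered to the same resolution. If the feature returns in C4, use gentler sharpening or local resolution filtering. If it appears only in C1, ideally in both half maps, symmetry is responsible.

To recover it, symmetry expand the C4 particles and run focused 3D classification in C1 without alignment. Use a soft mask covering all four positions and the adjacent helices, starting with four to eight classes and, in RELION, T values of about 10 to 40. Expect classes with the ligand rotated by 90°, and possibly an empty one. Select one orientation, keep one copy per original particle, and refine locally in C1. Avoid global refinement of expanded particles, since duplicates can inflate the resolution.

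If classification fails, try symmetry relaxation, or refine your original C1 map and model the ligand there, reporting C4 for the protein. Process the apo data identically to check that classification is not manufacturing the feature. New grids are unlikely to be needed.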